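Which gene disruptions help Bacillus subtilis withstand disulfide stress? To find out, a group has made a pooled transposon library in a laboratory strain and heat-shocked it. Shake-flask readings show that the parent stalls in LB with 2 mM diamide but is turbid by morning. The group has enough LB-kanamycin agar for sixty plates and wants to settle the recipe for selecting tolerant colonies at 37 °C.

The usual choice would be to put 2 mM into the agar, but recovery of a flask does not show that one cell can grow at that concentration.

Diamide is consumed when it reacts with thiols. Suppose cells at density N each remove it at rate q. The concentration falls from C₀ to a permissive level C* after roughly

t = (C₀ − C*)/(qN).

A dense culture can therefore recover even when C₀ greatly exceeds C*. Around an isolated cell on agar, diffusion replaces what is removed, so a colony needs C₀ near or below that cell's C*. This model is plausible but unproven, and heat shock and kanamycin may contribute.

Because one flask curve does not reveal C*, measure the plate limit directly. Spread the heat-shocked pool at screening density on fresh LB-kanamycin plates containing 0, 50, 100, 200, 300 and 400 µM diamide. Choose the concentration leaving discrete colonies without satellites at 40 hours. Expect roughly 200 µM, with satellites at half that and bare plates at double. Retest every pick against the parent in broth.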